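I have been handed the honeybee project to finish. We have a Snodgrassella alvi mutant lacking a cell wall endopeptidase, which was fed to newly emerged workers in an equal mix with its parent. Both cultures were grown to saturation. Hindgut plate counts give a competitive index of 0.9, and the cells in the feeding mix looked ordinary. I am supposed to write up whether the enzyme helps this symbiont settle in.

Both cultures were saturated, and that catches my eye. Wall mutants can regain normal shape in stationary phase, so ours might pass the harshest stretch of gut before becoming fragile again. I don't know that this happens in bees, so I'll image growing cells and repeat the competition with two mixes, one all exponential and one all stationary, at matched viable doses. I'll divide each bee's mutant-to-parent ratio by its own mix's plated ratio and compare the logs between groups. Only if both indices sit near one will I write that the enzyme contributes little here.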